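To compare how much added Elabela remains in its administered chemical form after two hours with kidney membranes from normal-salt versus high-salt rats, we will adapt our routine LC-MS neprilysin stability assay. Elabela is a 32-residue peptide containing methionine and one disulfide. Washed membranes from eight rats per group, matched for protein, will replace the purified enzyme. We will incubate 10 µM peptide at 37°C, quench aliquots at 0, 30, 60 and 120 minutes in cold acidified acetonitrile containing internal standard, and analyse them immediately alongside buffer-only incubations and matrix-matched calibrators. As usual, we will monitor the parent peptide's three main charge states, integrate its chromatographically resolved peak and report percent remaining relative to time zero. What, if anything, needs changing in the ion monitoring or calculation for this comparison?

We want the amount still in its administered form, so cleavage, oxidation and disulfide opening should all count as loss. The question is whether anything altered could still be counted as parent. Elabela is about 4 kDa and very basic, so let's suppose charges of five to seven. Methionine oxidation adds 16 Da, moving those ions by roughly two to three m/z units, and it usually brings elution forward too. That falls outside the parent signal, as it should. Adding oxidised ions back in would answer a different question.

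Disulfide reduction is closer, since 2 Da is only 0.3 to 0.4 m/z and the isotope envelopes overlap. Washing removes most soluble reductant, though membrane thiols could still be comparable to 10 µM peptide. But you're integrating a chromatographically resolved parent peak, and opening the ring should shift retention, so you aren't relying on mass alone. Exchange onto a protein removes the peptide from that peak altogether, and a cut inside the ring adds 18 Da even if the pieces stay linked.

Could the signal change without any chemistry? Membranes bring ion suppression and extraction losses, but the matrix-matched calibrators, internal standard and time-zero normalisation address those. Following three charge states limits the effect of shifts between them. Cold acid and immediate analysis leave little opportunity for changes after quenching, and the buffer incubations show loss that doesn't need membranes.

Then there are the amounts and rates. Ten micromolar is about 40 µg/mL, so even a few percent remaining should be measurable. It might partly saturate some peptidases, but both groups get the same dose and protein, and percent remaining assumes no particular kinetics. If loss is fast enough to empty both groups by two hours, that is a valid result, and you already have the 30- and 60-minute samples to look for an earlier difference.

So nothing needs changing. Monitor the three parent charge states, integrate the resolved peak and report percent remaining against time zero as planned.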